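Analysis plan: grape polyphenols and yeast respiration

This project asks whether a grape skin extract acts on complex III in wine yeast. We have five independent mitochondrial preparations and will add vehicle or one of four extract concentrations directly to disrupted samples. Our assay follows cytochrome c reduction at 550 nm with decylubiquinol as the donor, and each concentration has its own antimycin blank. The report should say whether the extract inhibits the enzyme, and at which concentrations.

Our primary analysis will establish whether any loss of calculated activity comes from a lower total rate or a higher blank. Subtraction assumes that background chemistry runs equally fast with the enzyme working or blocked. Polyphenols can react with the substrates or shuttle electrons between them, breaking that assumption even with concentration-matched blanks.

1. For every preparation and concentration, we will measure the initial total rate, T, and the rate with antimycin, B, and calculate S = T − B.
2. We will calculate changes from each preparation's own vehicle, with 95% confidence intervals across preparations. The identity ΔS = ΔT − ΔB will show how much of a loss comes from the blank.
3. The main figure will display T, B and S against concentration in the same absolute units.
4. We will read the curves together. A fall in T with stable B will support inhibition. A rise in B with steady T will point to interference. If T falls and B rises, both may contribute. A wide interval for ΔT will be treated as inconclusive.
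5. If B rises, we will test the extract without mitochondria against cytochrome c alone, quinol alone and both together. Negative results will not exclude a bypass that needs mitochondrial material.
6. Because side reactions can also mask true inhibition, we will check oxygen consumption before drawing conclusions about catalysis.

Where the blank accounts for the loss, we will report that the antimycin-sensitive rate declined because the insensitive rate increased, suggesting nonspecific electron transfer without establishing inhibition. If B is stable and the enzyme-free controls show no extract effect, ordinary subtraction will stand.

Evidence for this interference is limited and its mechanism is unsettled, so we will determine its size and threshold from our own concentration series. Any follow-up assay using another acceptor, such as ferricyanide for complex I, will have its own enzyme-free controls.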